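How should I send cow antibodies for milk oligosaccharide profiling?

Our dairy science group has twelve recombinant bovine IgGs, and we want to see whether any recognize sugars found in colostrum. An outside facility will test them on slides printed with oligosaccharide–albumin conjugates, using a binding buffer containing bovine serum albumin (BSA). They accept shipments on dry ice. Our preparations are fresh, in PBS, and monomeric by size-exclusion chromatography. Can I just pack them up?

Put BSA in first, because dry ice will freeze them. Without a protectant, IgG can come out of a thaw binding a handful of spots it previously ignored. That resembles a real sugar preference, and the protein can still run as a monomer.

Take your absorbance readings now, since BSA will obscure them. Add 10 µL of 10% BSA to every 90 µL of antibody and report 90% of the original concentration. This 1% BSA suits the facility's buffer, although 0.2 M trehalose is better for material you will label later. Freeze small tubes quickly and request one thaw per tube.

Also send a protein-specific IgG prepared alongside yours in three forms: chilled but never frozen, frozen with BSA, and frozen and thawed repeatedly without it. Spots gained by the last form mark where damage shows on their slides. The BSA form should resemble the chilled one, which is worth checking because evidence across antibodies and platforms is sparse. Shelve clones that bind only damage spots, be wary of patterns that simply follow charge, and verify the rest by another method.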